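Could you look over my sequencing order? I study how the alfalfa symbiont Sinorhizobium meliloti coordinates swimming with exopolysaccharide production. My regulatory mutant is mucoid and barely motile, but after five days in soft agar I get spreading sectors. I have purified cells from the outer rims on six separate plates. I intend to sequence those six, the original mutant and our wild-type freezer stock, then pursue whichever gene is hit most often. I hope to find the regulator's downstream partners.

Your six isolates spent five days in soft agar, while your wild type comes straight from the freezer. It therefore cannot show what the plates themselves select. A moving rim can favor faster spreaders in any background, and your most frequent hit could be such an adaptation, with no connection to the regulator.

Before ordering, run independent wild-type colonies for five days under identical conditions and purify their rims, however ordinary they look. Add at least two to the order, replacing two escapers if necessary, and keep both parents.

Subtract each parent's variants from its descendants, including large deletions in the search. Mark genes hit in both backgrounds as probable assay adaptations. Then sort the mutant-specific changes by operon and pathway. Single hits in several members of one signaling system may be your best lead.

Nobody should assume this happens in your species, as the evidence is slim. Keep spare rim isolates for targeted sequencing, because two controls miss a gene mutated in half of lineages a quarter of the time. Finally, rebuild candidates in the original mutant and score spreading early.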